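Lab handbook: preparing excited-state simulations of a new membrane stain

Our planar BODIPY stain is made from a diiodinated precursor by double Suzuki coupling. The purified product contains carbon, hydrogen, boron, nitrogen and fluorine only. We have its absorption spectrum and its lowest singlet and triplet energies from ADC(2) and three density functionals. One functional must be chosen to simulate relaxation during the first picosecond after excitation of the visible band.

These energies arise from ππ* excitations. When iodine sits on the core, its lone pairs add high nπ* states with strong spin–orbit coupling, which B3LYP places far too low. Here the synthesis removed both iodines, so the ordinary benchmark applies.

1. Match the low states to ADC(2) by orbital character, because root numbers can swap.
2. Choose the functional that best reproduces their ordering and gaps, because these govern relaxation.
3. Check the spectrum to confirm the bright state's assignment, then run the trajectories.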